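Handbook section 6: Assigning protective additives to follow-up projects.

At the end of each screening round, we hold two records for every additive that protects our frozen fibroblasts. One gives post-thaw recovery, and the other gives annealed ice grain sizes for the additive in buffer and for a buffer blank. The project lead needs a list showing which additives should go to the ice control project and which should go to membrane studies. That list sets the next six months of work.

A list sorted straight from these records could send an ice inhibitor off for six months of membrane studies. Recovery was measured with cells and grain size without them, and an additive that is inactive in buffer may inhibit recrystallization once cells are present. Complete these steps before excluding any protective additive from the ice project.

1. Prepare buffer, additive in buffer, cells in buffer, and additive plus cells. This step matters most, because the last group represents what we freeze, while the third accounts for cells physically obstructing ice.
2. Use washed cells and the protective dose. Match cell counts between groups at our banking density and several densities around it, since activity in a denser suspension may not apply to our vials.
3. Release 6 μL from about 1.5 m onto a slide at −78 °C, then anneal for 20 minutes at −8 °C. Fixed conditions give every sample the same opportunity to coarsen.
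4. Record G, the average size of the ten largest grains per field under polarized light. Run at least three independent replicates to capture variation between preparations.
5. Calculate A = G(additive + cells)/G(cells) and B = G(additive)/G(buffer). Inhibition depends on cells when A is clearly below both one and B. The interaction in a two-way analysis of variance on log G tests whether the ratios differ.
6. Cross-check all four groups in 60% sucrose by weight, to follow growth directly. Freeze 6 μL rapidly between slides and photograph it every two minutes for 50 minutes at −8 °C.
7. Keep additives that inhibit at banking density in the ice project, even if they failed in buffer. Move those inactive in both pairs to other studies, remembering that this does not prove a membrane mechanism.

Mark the assignments as provisional. Cell-dependent inhibition rests on slim evidence from red cells and may not extend to fibroblasts, and smaller grains do not by themselves establish why recovery improved.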